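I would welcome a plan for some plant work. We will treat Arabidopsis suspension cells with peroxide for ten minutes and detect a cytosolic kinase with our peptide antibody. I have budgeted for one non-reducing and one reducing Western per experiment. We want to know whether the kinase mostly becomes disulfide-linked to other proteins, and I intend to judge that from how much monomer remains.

A Western band reports only the protein that gets detected, so a weaker monomer band need not mean that protein moved up the gel. The established example is MITF in peroxide-treated human melanocytes. Its band nearly goes and returns with DTT, but reduction after electrophoresis places most detected protein around monomer size. Whether your kinase does this is an open question.

Start with your paired blots, which suffice to show that reducible larger species form. Apply 100 mM N-ethylmaleimide to the cells for 5 minutes before lysis to cap free thiols. Should the upper bands make up the monomer's loss, with a lane total matching the reduced sample, quantify normally. Should the band stay absent after strong reduction, look into extraction, expression and degradation.

If only the unreduced lane comes up short, add a diagonal gel. Resolve 30 µg of unreduced extract at 60 V on a 4–12% gel. Slice out the lane and hold it at 65 °C for 15 minutes in 400 µL of 500 mM DTT. Bench experience is that recovering detection can require 250–500 mM, so do not economize. Lay the slice along the top of a second gel, add reducing buffer over it, run at 80 V and blot. Kinase that traveled as monomer sits on the diagonal, and kinase from complexes lands underneath.

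Alongside this, run control and peroxide samples in duplicate on a non-reducing gel and cut it into matching halves. Give both the hot soak, omitting DTT from one, then blot and image together below saturation. Divide treated monomer by control monomer for each half. If DTT lifts that ratio, your usual blot overlooked monomer. If it stays low, examine the upper region and well, but assign no proportions, since detection may not have been restored.

The diagonal could underrepresent big complexes and has not been independently validated for amounts. Drop the estimate based on remaining monomer, and describe the sizes at which you find the kinase.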